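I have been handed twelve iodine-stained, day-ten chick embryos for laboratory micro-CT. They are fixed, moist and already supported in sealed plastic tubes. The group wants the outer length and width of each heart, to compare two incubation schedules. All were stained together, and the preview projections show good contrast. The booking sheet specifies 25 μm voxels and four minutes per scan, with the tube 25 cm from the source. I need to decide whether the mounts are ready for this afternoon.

My first thought with moist embryonic tissue is heat. In submicron work, the specimen sits close to the source for a long time, and radiant heat can blur and deform layers one cell thick. Software cannot realign a membrane that has changed shape. For that kind of job, I would embed in cocoa butter and wrap the tube in reflective Mylar.

These tubes, though, will sit 25 cm away for four minutes. That gives the source no real opportunity to warm them, and I am measuring whole hearts in 25 μm voxels. I see no reason to remount or wrap anything.

I will clamp each tube firmly, let it reach cabinet temperature, and check that the heart stays in view through a full turn. Then I will scan as booked, apply the usual drift correction if needed, and measure every heart between the same landmarks. My report will describe these as dimensions of fixed, stained hearts, since preparation can shrink tissue. The mounts can go in this afternoon.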